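Dear student,

A molecule of nitrogen is released when a very reactive protein cysteine attacks an azidocoumarin dye. The dye is supposed to sit idle until click reagents arrive, yet at millimolar concentration it can become attached within an hour, spoiling what looked like a harmless control.

Plant biologists have a related trouble when they measure splicing of bZIP60 RNA by PCR. Even genomic DNA, which is never spliced, yields a little product of the spliced size, probably through miscopying at hairpins. In each case the tools add a species to the sample, and the experimenter may credit it to biology. Now consider your plan.

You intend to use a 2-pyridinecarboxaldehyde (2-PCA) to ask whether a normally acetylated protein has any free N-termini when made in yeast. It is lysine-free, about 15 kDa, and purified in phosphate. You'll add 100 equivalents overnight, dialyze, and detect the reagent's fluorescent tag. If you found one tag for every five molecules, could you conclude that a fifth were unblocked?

Your probe, like the azide, may find an unplanned partner, and its fluorescence, like the PCR peak, would suggest a form that needn't exist. You would overestimate free termini. Incomplete reaction or label loss could also push the figure down, so it isn't even an upper limit.

You couldn't draw that conclusion. Although the evidence comes from just one scaffold, 2-PCAs can bind persistently at places other than the terminus or lysine. A fully acetylated sample would be a useful counterpart to genomic DNA, but subtraction won't correct for conversion and stability, which also depend on the protein–reagent pair. Before settling on a probe, screen several 2-PCAs and a triazolecarbaldehyde on blocked and unblocked versions of your protein. Take intact masses before and after 24 hours of dialysis at 4 °C, confirm the site by digestion and tandem mass spectrometry, and keep a reagent whose terminal label survives until you read it.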